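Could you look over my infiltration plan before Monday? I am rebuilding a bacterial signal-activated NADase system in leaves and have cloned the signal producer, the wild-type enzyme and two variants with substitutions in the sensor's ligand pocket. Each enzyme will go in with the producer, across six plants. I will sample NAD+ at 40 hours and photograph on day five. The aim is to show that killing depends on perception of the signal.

A quick reading would take dead patches with your variants to mean that the signal is irrelevant. Yet a sensor may also hold its enzyme off, and pocket mutations can make Bacillus cereus ThsA lethal by itself. Whether yours behaves similarly needs testing.

Infiltrate each variant without the producer, beside unstimulated wild type and a catalytically dead enzyme, and confirm comparable protein levels. Lower NAD+ than with wild type marks a variant as autoactive and disqualifies it as a negative control. To establish signal dependence, compare wild-type enzyme paired with active versus catalytically dead producer.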